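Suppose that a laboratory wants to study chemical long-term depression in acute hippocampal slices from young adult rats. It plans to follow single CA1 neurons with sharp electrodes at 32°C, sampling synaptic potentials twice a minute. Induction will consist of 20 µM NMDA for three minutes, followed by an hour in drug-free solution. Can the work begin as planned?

Notice that the stimulus has a controlled beginning, but ends only as it diffuses out of thick tissue. That matters whenever a cell's response increases its sensitivity to the stimulus, because the dwindling dose may then hold the cell in its activated state.

NMDA receptors offer such a loop, since the depolarization they cause removes their own magnesium block. This is probably why some CA1 neurons in young adult mouse slices never repolarize after the same dose and simple washout. Rat slices share the receptors and the slow diffusion, which is reason to suspect the problem, though it does not establish it. Lost cells could be blamed on poor impalements, and the survivors wrongly taken as typical.

The laboratory should first pilot the remedy used in mice, which is to terminate the stimulus with an antagonist. Prepare the solutions with 1.3 mM magnesium and 1 mM ascorbate, and deliver 100 µM APV for five minutes, timed to arrive just as NMDA delivery stops. Count failures to repolarize with and without this chase, and include controls given APV alone. If the remedy transfers, chased cells should regain their resting potential and still show depression at an hour, as mouse cells do.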